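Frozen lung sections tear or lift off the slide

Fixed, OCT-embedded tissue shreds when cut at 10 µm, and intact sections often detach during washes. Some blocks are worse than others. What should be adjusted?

The likeliest cause of tearing is poor support inside the airspaces, with variable inflation or cryoprotection explaining the differences between blocks. Inflate through the trachea with 4% PFA, fix overnight at 4°C, and equilibrate in 30% sucrose for one to two days. Soak in 1:1 OCT and 30% sucrose for several hours, using gentle vacuum to remove trapped air, then freeze in OCT in dry ice-cooled isopentane.

For existing blocks, allow 30 minutes to equilibrate at about −20°C and use a fresh blade. Go a few degrees warmer if sections shatter, or colder if they bunch up. Tears that stay at one blade position indicate a nick or damaged anti-roll plate. If the OCT cuts cleanly but the tissue crumbles, infiltration is at fault. Try 14 to 20 µm, or tape transfer for precious samples.

Lifting usually comes from inadequate drying. Use fresh, positively charged slides and air-dry for at least an hour before staining or freezing. Let stored slides warm before opening their box. Post-fix for ten minutes in 4% PFA if the antigen allows, and wash gently without shaking.

If sections still detach, switch to gelatin-coated slides and replace any boiling antigen retrieval with a longer incubation at 70 to 80°C.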